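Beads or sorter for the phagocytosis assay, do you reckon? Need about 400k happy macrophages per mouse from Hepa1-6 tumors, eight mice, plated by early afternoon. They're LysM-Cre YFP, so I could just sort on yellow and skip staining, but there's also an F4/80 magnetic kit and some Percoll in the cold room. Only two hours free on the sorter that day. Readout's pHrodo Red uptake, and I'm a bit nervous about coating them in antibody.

Beads, I reckon. Two hours gives you under 15 minutes per mouse, and at 5,000 events a second with macrophages at 5 to 10% of events, that's only about 200,000 to 450,000 before losses. Yellow alone would also collect neutrophils and monocytes. It can miss many macrophages in some tumors too, though perhaps not yours, so check what fraction of stained macrophages are yellow before gating on it.

I wouldn't worry much about the antibody. F4/80 isn't one of the main phagocytic receptors, and cells selected with small magnetic beads are routinely used for uptake assays. The exception is opsonized targets, where bound antibody, and especially anti-CD16/32 block, can interfere with Fc receptors. In that case, leave out the block and check whether the kit includes one.

Start by about eight, ideally with a helper. Digest for 30 to 40 minutes at 37 degrees in 1 mg/mL collagenase IV with 0.1 mg/mL DNase I, filter, and lyse red cells if needed. Label around 20 million cells per mouse, keeping them cold, and if it's a column kit, use a second column for purity. Save the Percoll for very necrotic or debris-heavy preps, since it costs time and cells.

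Plate 50,000 to 100,000 per well in a 96-well plate, rest for one to two hours, and gently rinse. That removes many of the dead cells and eosinophils that come along. Add the pHrodo for about an hour if you're using bioparticles, or two for labeled cells. Include cells alone, targets alone, and a control pretreated for 30 minutes with 10 µM cytochalasin D. The cells-alone well also shows any YFP spillover or autofluorescence in the red channel.

Try one spare tumor first to check yield and purity with CD11b, CD64 and Ly6G. You can settle the antibody question then by comparing uptake in bead-labeled and unlabeled digest, gating on macrophages stained afterward. If purity disappoints, use the sorter slot for a quick cleanup of the enriched cells through a 100 micron nozzle. If yield is short and you're reading by flow, assay the whole digest and stain afterward.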